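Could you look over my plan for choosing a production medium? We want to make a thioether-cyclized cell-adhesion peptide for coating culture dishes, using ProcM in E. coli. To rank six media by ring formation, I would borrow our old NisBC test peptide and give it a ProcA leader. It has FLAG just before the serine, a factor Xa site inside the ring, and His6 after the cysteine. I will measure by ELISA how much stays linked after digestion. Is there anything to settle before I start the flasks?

Settle the tags first. ProcM has to work on the whole core you give it, including FLAG, which puts a dense patch of mostly acidic residues beside your serine. A core that suits NisBC can stay uncyclized with ProcM even behind the correct leader. Every medium would then look equally poor.

Build a second version with the more neutral HA in place of FLAG, keeping His6. Grow both in your usual medium, with and without ProcM. Capture through His6, detect the other tag, and calculate percent resistance as 100 times the digested signal divided by the mock-digested signal.

For whichever version rises above its enzyme-free control, change the serine and cysteine separately to alanine. Both mutants should fall to background. Also try threonine in place of serine. It is less prone to spontaneous closure after dehydration, so lower but persistent resistance points to enzymatic cyclization.

Then rank the media with that reporter. I expect HA to be the one, but support for that choice comes from a single design, so let your own comparison decide.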